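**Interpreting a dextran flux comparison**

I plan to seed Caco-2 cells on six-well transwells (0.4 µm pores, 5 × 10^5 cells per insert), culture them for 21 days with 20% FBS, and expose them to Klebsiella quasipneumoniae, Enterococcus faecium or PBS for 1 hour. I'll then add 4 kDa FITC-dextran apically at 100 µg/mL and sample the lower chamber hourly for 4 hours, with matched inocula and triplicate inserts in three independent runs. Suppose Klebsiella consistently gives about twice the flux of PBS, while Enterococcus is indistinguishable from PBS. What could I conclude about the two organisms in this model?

The dextran starts in the apical chamber and reaches the lower one mainly by passing between cells, so the first concern is whether it could simply be using gaps left by an immature monolayer. Caco-2 cells seeded at this density normally become confluent within about a week and are well sealed by day 21. Any residual leak would also be shared by all three groups, tending to shrink the ratio. To produce the result, leaky inserts would have to fall repeatedly in the Klebsiella group across three runs, which is implausible. A resistance reading before exposure would document the starting state.

Before crossing, the tracer could stick to bacteria, enter cells or be cut into smaller fluorescent pieces. Dextran is hydrophilic and binds poorly, and little is taken up by cells, so losses should barely dent a 100 µg/mL reservoir. Cleavage could inflate the flux, but would require substantial extracellular dextranase activity, which is not expected of either organism.

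After crossing, the tracer is counted by fluorescence, which falls with pH. Acid from Enterococcus could therefore conceal some leakage. However, hiding a doubling would require the sampled fluid to drop from pH 7.4 to roughly 6.3. The filter largely keeps bacteria out of that larger, buffered compartment, making such a fall unlikely at ordinary inocula, and diluting samples in slightly alkaline buffer removes the effect. Acidification by Klebsiella would reduce its signal, so it could not create the increase.

The supported conclusion is that this Klebsiella strain roughly doubles Caco-2 permeability to 4 kDa dextran, while this Enterococcus strain has no detectable effect at the same inoculum over the same period. The flux does not distinguish loosened tight junctions from cell injury, and it does not establish bacterial translocation or how either species behaves in the gut.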